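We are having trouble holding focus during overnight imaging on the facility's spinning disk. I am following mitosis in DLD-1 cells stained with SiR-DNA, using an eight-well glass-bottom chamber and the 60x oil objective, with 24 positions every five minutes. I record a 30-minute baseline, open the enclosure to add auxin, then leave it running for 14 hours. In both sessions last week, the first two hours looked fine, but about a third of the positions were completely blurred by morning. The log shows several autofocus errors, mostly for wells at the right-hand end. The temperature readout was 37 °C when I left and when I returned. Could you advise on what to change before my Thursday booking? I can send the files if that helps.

My best bet is that the objective is running short of oil. Repeated travel spreads it across the coverslip until the autofocus loses its reflection, which fits the delayed failure at one end. Clean both surfaces, spread a thin film of 37 °C immersion oil under all the wells you will visit, and put a drop on the objective. Use adjacent central wells, slow the stage and avoid long jumps.

The next possibility is a tilted or shifting chamber taking those wells beyond the autofocus range. Clamp it flat, keep positions away from well edges, and check that the objective clears the holder. Add prewarmed auxin without nudging anything, then recheck every position. Thermal drift is less likely, but let the mounted chamber equilibrate for an hour.

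Before Thursday, try cycling a spare chamber containing medium through your positions continuously for 50 rounds. If focus fails and fresh oil restores it, you have your answer. A steady change in focus height of tens of microns from left to right suggests tilt.

On the night, run autofocus at every position and time point, with a 20 µm stack at 2 µm steps for some margin. If the test still fails, use fewer wells. Please send the log and saved position list, which should show whether the errors track distance or height.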